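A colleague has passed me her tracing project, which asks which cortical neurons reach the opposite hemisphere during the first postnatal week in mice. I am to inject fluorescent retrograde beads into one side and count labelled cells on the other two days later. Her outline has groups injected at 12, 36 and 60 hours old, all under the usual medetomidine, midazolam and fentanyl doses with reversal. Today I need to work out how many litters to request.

Mouse pups given this reversed mixture before about 48 hours of age can be expected to wake and then die 12-24 hours later. My two younger groups would probably never reach collection. Using beads leaves that anaesthetic risk intact, and ordering spare litters would only add deaths.

Only the 60-hour group falls within the tolerated 48-72 hours. Because age is our question, I cannot simply delay the others. I will ask the vet about another anaesthetic, get it approved and use it for every group, so that age and anaesthesia are not confounded. I have no grounds to trust a lighter dose instead.

Until then, I will plan only a small 60-hour pilot in a healthy litter, timed from the latest moment the last pup could have arrived. I will reverse within half an hour of induction, with replacement analgesia and warming. Since the boundary is only roughly known, I will compare breathing, colour and milk spots with untreated siblings through the night and for at least 24 hours before calling anything a recovery.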